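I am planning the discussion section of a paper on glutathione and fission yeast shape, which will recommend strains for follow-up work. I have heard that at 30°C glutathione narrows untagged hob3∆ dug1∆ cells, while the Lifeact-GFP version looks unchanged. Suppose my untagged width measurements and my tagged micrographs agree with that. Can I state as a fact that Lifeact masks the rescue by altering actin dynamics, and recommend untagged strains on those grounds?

Recommend untagged strains, but present masking as a possible explanation. The pattern is enough to justify your advice, because looking only at tagged cells can lead someone to reject a supplement that works.

It does not establish the cause. You would be comparing measured widths in one strain with the appearance of another. Lifeact can alter actin dynamics, and tagged hob3∆ cells have a milder shape defect, so there may be little left to correct. However, glutathione might also change the wall and septum in ways you would miss without measuring.

To make a claim about masking, grow tagged and untagged hob3∆ dug1∆ side by side in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C. Use three biological replicates. Include untagged wild type and hob3∆ under both conditions. The single mutant does not narrow while it has the Dug1 enzyme, and the deletion alone corrects much of the defect, so every strain needs its own untreated baseline.

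Stain with calcofluor and measure width at the septum identically throughout, scoring septum shape and staining intensity separately. For each version of the double mutant, calculate rescue as untreated width minus treated width. Then estimate masking as untagged rescue minus tagged rescue, with a confidence interval across replicates.

An interval clearly above zero supports a smaller response in tagged cells, although it does not show that actin dynamics are responsible. Should the reporter shift the baseline or response, phalloidin staining of untagged cells is the first thing to try for your actin images.

With only the evidence you describe, write: "Glutathione narrowed untagged cells, whereas tagged cells showed no visible change. The reporter may reduce the response, or a change may have escaped visual inspection. We therefore recommend measuring width in untagged cells."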